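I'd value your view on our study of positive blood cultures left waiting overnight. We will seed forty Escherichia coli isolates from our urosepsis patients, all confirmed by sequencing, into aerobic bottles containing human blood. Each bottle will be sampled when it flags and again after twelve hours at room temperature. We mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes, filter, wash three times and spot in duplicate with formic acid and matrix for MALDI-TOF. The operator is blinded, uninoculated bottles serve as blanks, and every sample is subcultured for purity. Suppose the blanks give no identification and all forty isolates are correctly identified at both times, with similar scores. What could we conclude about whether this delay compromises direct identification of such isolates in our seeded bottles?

Twelve hours on the bench can change a bottle in more than one way. The bacteria may keep multiplying and give you more protein to detect, while nutrient depletion and acid accumulation may alter their protein profile or how they tolerate your alkaline lysis. Blood cells also deteriorate, which could add debris to the filter. Any of these might have spoiled the later spectra, but you measured their combined effect on the outcome you care about. Even if extra biomass were making up for poorer recovery, the identification would still have succeeded.

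Could the correct answers be spurious? Sequencing gives you an independent identity for each isolate, and the purity subcultures make a contaminant unlikely. Negative blanks argue against the blood, broth or reagents producing a match, and against widespread carryover. Blinding limits any tendency to work harder on the delayed spots. The familiar difficulty of separating E. coli from Shigella by MALDI-TOF applies equally at both times and has no bearing on the delay.

The detergent at pH 11.7 is harsh, but exposure is brief and identical for both samples, and the scores show that enough bacterial material survives it. Sampling the same bottle twice is a strength, because each isolate serves as its own comparison. Similar scores also make it unlikely that the delayed samples were deteriorating badly and only just passing.

The remaining uncertainty is mostly sample size. Your independent units are the forty isolates, since duplicate spots do not add new strains. No failures in forty gives a one-sided 95% upper limit of about 7% for the failure rate, so an occasional problem remains possible. Patient bottles containing antibiotics or mixed organisms lie outside the question you have posed.

You could conclude that twelve hours at room temperature did not detectably compromise direct identification of these urosepsis E. coli isolates in seeded aerobic bottles with this preparation. I would be comfortable with that statement, reported with its confidence limit, and would run the study as designed.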